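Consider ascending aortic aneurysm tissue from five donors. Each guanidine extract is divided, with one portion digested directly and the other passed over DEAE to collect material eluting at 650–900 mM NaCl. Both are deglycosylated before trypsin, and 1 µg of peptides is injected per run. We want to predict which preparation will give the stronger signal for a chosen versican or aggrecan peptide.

Let the extract contain N molecules bearing that peptide in a protein mass M. At fixed loading, signal is proportional to N/M. The pool recovers fN molecules in a mass pM, so with comparable response:

pool signal / extract signal ≈ (fN/pM)/(N/M) = f/p.

Assuming that purification always helps amounts to assuming that f always exceeds p. However, late elution requires glycosaminoglycans. If a share a of the peptide's parent molecules carries chains, and these are recovered with yield y, then f ≈ ay.

Suppose p = 0.15 and y = 0.6. If cleavage leaves only a tenth of G1 attached to chains, its ratio is 0.06/0.15 = 0.4. If half of G3 remains attached, its ratio is 2. Summing the domains could conceal both changes.

In aneurysmal aorta, proteoglycans overall gain only about threefold, and free G1 is plentiful. Therefore measure total G1 in the extract, and test G3 alongside G1 in the pool for chain-bearing forms.

The inputs above are hypothetical, and peptide-specific losses are not established. Estimate yours by plotting log2(pool/extract) in 50-residue bins for each donor.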